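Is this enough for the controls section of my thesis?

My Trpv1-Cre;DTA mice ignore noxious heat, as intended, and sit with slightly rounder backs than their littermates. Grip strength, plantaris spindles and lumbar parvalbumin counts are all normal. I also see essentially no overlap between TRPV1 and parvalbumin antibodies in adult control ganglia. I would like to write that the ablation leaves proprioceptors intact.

Your antibody comparison was done in adults, but your Cre was already working in the embryo. At that stage Trpv1 is expressed in some proprioceptors destined for back muscles. Limb proprioceptors are molecularly different and dominate lumbar ganglia, so all your controls could pass despite a trunk deficit.

Add three littermate comparisons. Count cells positive for parvalbumin and Runx3 per ganglion at T6-T9, keeping them separate from L3-L4. Next, use VGLUT1 and neurofilament to obtain absolute counts of innervated spindles and tendon organs in matched areas of erector spinae and plantaris. Then stain thoracic and lumbar cord for VGLUT1 and ChAT, and count boutons on somata and proximal dendrites in the median motor column (back) versus the lateral column (limb).

If only the back measures fall, you have selective proprioceptor loss, and the rounded posture cannot be assigned solely to absent pain or heat sensation. Whether such loss changes posture remains unproven. For now, write that hindlimb proprioceptors appear preserved.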